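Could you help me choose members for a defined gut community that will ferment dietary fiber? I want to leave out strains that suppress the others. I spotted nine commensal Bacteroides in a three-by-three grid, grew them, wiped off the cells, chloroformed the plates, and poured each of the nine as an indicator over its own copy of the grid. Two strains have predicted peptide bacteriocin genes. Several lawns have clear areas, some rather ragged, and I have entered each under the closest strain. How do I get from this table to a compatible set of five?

Rebuild the table before choosing, because the closest strain may not have caused the clearing. Some Bacteroides peptides penetrate agar poorly, and the molten overlay appears to carry them across the plate. They can leave ragged trails and separate islands of real inhibition, even on top of another strain's position. You could drop a harmless member and keep the antagonist.

1. Go back over every lawn from edge to edge. Note separately what lies over a footprint, what trails from one, and what stands apart. Keep the ragged areas in your records.

2. Follow trails toward possible sources, but remove the strain names from the islands. Mark any strain lying under another trail or an island as unresolved.

3. Put most of your effort into repeating suspect pairings with just one producer on each plate. For a lawn with untraceable clearing, that means all nine strains. Give each indicator a plate without a producer as well. Spreading out the grid is no substitute, since nobody has established how far the material travels.

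4. Circle each spot before wiping, pour consistently with minimal swirling, and draw an arrow from the pouring point. Reverse the direction on a duplicate. The transport explanation has only limited support, and this lets you check it: trails should follow your arrows. Similar holes without a producer point to bad overlays.

5. Enter a pairing as inhibitory if clearing returns, even in a new shape. Keep results where a strain inhibits itself, as these producers can do that. Do not rank antagonists by cleared area.

6. Choose five strains with no confirmed or unresolved inhibition between any two of them, in either direction. Then grow them together in your fiber medium and track each member, since these plates cannot tell you whether they will compete for food.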